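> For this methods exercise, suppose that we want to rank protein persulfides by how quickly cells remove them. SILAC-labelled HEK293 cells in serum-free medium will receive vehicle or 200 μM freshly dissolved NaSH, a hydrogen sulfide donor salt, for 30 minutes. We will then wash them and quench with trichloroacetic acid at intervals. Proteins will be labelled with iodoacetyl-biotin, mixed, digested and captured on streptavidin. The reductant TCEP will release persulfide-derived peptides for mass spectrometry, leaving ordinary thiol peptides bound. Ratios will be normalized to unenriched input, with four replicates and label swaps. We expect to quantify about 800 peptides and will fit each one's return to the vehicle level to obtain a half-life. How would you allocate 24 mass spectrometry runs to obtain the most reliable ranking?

Each mixed sample needs an enriched run and an input run, so 24 runs buy twelve measurements. Four replicates would allow only three time points, which is thin for unknown half-lives. Before spacing them, however, it matters whether there will be a decay to fit.

Unequal mixing and changes in protein abundance are covered by the input, and label bias by the swaps. Acid quenching should limit sulfur exchange during harvest. None of these steps establishes that the pulse raises persulfides above vehicle.

As a matter of known chemistry, sulfide cannot convert a reduced thiol to a persulfide without an oxidant. It needs a disulfide or sulfenic acid, or must first be oxidized itself. Much of the activity of NaSH solutions comes from contaminating polysulfides, which fresh preparation limits. Cellular cysteines are mostly reduced, and hydrogen sulfide escapes from open dishes. Mitochondrial oxidation or cystine in the medium could supply some reactive sulfur, so a response is possible, but it may be small at most sites. Findings vary between laboratories, from almost no change to a clear rise in overall persulfidation.

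The expected 800 peptides offer no reassurance. Basal persulfides would be recovered from both channels, as would peptides attached by ordinary disulfides to biotinylated partners. A long list is therefore compatible with ratios near one. If a site rises 1.2-fold and measurement error is 15 percent, its entire decay is about the size of the noise. Fitting would still return half-lives, but their order would mean little, and no spacing of time points would repair it.

Weak induction is a substantial risk, though not a certainty, so the allocation should be staged. The first four runs go to two label-swapped biological replicates harvested immediately after washing, each with its input. If a useful set of peptides rises roughly twofold or more in both, the other twenty go to five chase times, provisionally 5, 15, 30, 60 and 120 minutes, in swapped duplicate with inputs. Only those responders are ranked, in broad speed classes. If few respond, the twenty runs stay unspent until the pulse has been reworked with a direct sulfur donor such as a polysulfide.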